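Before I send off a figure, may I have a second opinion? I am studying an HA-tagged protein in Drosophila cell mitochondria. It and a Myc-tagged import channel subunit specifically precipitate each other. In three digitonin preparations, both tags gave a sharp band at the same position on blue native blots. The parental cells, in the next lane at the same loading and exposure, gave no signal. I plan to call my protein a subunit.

Go ahead and make that assignment. A shared native band can mislead when the antibody itself recognizes something large, as anti-HA sometimes does. Such a band would also appear in cells without the tag, and your parental lane is blank. Your signal therefore comes from the tagged protein, and repeated co-migration with specific co-precipitation supports membership. Background differs among labs and cell types, so keep checking that lane with new antibody lots and show it in the figure. Mention that these assays cannot exclude a tightly bound client.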